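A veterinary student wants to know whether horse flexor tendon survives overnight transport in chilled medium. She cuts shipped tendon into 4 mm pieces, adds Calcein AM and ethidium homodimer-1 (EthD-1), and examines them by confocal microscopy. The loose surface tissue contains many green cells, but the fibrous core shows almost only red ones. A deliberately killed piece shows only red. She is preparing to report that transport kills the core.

**1. Why is her conclusion premature, and which control is missing?**

Dense collagenous tissue can leave living cells without calcein signal while EthD-1 still labels dead ones, probably because Calcein AM penetrates poorly. In the outer annulus of bovine discs, this can make small, healthy pieces appear almost wholly dead. Tendon may behave similarly. Killed tissue looks red either way, so she needs freshly dissected tendon, with core and surface assessed separately.

**2. What should she do at the bench?**

More than a day ahead, she should make a dead control by snap-freezing tendon in liquid nitrogen and thawing at 37°C twice, then holding it in PBS at 56°C for 24 hours.

On the day, she cuts fresh, shipped and killed tendon into 3–5 mm pieces, sorted by region. If fresh pieces from every region stain well directly, she can skip digestion. Otherwise, all groups get 1 mg/mL Collagenase P in serum-free, high-glucose DMEM for 1 hour at 37°C.

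Each piece then spends 1 hour at 37°C, in darkness, in 1 mL serum-free DMEM containing 6.3 µM Calcein AM and 0.8 µM EthD-1. She washes twice, coverslips in PBS and images at once, holding confocal settings constant after choosing them with both controls. She counts three or more fields per piece, avoiding blade damage. Percent viability equals 100 × green/(green + red).

**3. When can she blame transport?**

She can do so when fresh core and surface both exceed roughly 85%, killed tissue is close to zero, and shipped core still reads low. If fresh core stays low, she must troubleshoot dye penetration first. The recipe rests on limited work in bovine discs, so these controls are also her validation for horse tendon. Finally, she should compare red counts in killed pieces with and without collagenase, because an enzyme that removed dead cells would exaggerate survival.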